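A blood platelet spread on glass can lose about half its pulling force and keep its shape. Mildly inhibit its motor protein, myosin, and its outline and internal fibres look much as before, probably because building them takes very little motor activity.

Yeast offer a similar surprise. A mutant with faulty transport into compartments called peroxisomes still delivers its cargo, because the carrier protein is in large surplus. Make the carrier scarce and the mutant fails while normal cells cope. Both cases involve an outcome that demands far less than the cell can supply.

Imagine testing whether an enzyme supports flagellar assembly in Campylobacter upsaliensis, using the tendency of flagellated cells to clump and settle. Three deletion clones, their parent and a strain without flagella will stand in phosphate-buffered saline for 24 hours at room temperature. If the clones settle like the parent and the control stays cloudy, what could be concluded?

Settling may be another undemanding outcome, which holds steady as the machinery declines. It would stand where platelet shape and cargo delivery do, with flagella as the resource in surplus. The result would argue against total loss, but calling the enzyme dispensable could overlook a large partial one. The cloudy control tests only the extreme.

In C. jejuni, the suspending liquid can decide the matter. A partial defect invisible in saline or plain Mueller-Hinton broth can emerge in that broth with 0.002% Tween-20, perhaps because sticking becomes harder. Whether this carries over needs checking. Run all three liquids at a starting optical density of 1.0, compare clearing at 24 hours, and count flagella by electron microscopy before calling them normal.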